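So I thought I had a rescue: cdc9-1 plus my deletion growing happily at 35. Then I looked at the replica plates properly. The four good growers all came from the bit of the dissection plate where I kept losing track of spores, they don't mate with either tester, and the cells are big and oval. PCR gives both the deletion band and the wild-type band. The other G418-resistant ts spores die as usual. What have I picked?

You've almost certainly picked diploids, either unsporulated parent cells or spores that mated. Large, oval non-maters with both PCR bands fit that well. They would carry a wild-type CDC9, which covers the recessive cdc9-1 and explains the growth at 35°C.

Your real double mutants are the G418-resistant ts spores, so the deletion doesn't rescue at this temperature. MAT PCR showing both a and alpha would confirm the diploids, but I'd simply discard them.

Next time, score only complete tetrads with 2:2 segregation of G418 resistance and mating type, and abandon any position where you lose track. To check for a weaker rescue, spot two or three true doubles beside cdc9-1 siblings at 23, 28, 30 and 33°C.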